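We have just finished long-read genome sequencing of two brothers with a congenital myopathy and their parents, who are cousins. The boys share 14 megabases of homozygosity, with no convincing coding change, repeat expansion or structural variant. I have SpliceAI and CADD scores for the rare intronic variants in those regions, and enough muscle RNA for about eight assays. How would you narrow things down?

Longer reads improve variant calling, but both scores still undercall branchpoint damage. SpliceAI can give it zero, beyond the reach of a looser cutoff. Run every shared rare homozygous variant through BPHunter. Keep substitutions and deletions covering a branchpoint or either of the two bases before it, require at least 3 out of 10, and rank these on their own. Then look for newly formed acceptor dinucleotides, however weak, between branchpoints and their usual acceptors. Give both kinds a share of your eight assays according to the gene's fit with myopathy, whatever SpliceAI says.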